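A pharmacologist would naturally assume that an assay long enough for the positive control is long enough for everything. Yet with MTAP enzyme inhibitors, cell lines unmoved at six days can respond strongly at twelve, possibly after temporarily compensating.

Similarly, prion-infected brain slices from normal mice seem undamaged at endpoints adapted from mice overproducing prion protein, although their neurons die weeks later. In each case, a timetable made for the fast hides the slow.

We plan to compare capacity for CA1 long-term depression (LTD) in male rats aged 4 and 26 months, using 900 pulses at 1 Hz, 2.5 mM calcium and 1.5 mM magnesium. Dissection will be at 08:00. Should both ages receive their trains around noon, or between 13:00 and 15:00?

Noon gives unequal material one early deadline, which penalises whichever develops later. Adult slices are the reassuring positive control and aged slices the latecomers, so ageing would appear to halve capacity, or worse.

Choose the afternoon. LTD at 1 Hz emerges over hours after slicing, more slowly in aged tissue, and the midday deficit mostly disappears. Here the waiting must precede the stimulus.

1. Record the dissection time, and hold slices at 28–30°C for at least five hours.
2. Transfer to 25–28°C, allowing 10 minutes to settle and 10 for baseline.
3. Start trains at 5–7 hours, balanced across ages.
4. Verify with earlier and later pilot slices that both ages have reached a plateau.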